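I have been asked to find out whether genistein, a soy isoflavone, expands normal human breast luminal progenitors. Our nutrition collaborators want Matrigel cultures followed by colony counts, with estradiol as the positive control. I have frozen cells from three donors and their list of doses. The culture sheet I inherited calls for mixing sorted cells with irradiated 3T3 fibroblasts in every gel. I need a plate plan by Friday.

My biggest decision is to drop the fibroblasts from the gels. They can nearly double progenitor frequency unaided, leaving even estradiol barely above vehicle. I could then call genistein inactive simply because my baseline was high. Densely seeded progenitors should last without them.

1. I will preculture for three days, sort, and measure input colony frequency.
2. I will set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate and add 50,000 progenitors.
3. They will get seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. For seven further days, without extract, I will give vehicle, 10 nM estradiol or genistein, each with and without 500 nM fulvestrant. I will match solvents and feed every two to three days, an untested but sensible schedule.
5. I will dissociate, count viable cells and run identical colony assays, this time on feeders.

Frequency is colonies over epithelial cells plated. To claim absolute expansion, I need (final frequency × cells recovered) / (input frequency × cells seeded).

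I expect vehicle to stay near input, estradiol to roughly double frequency, and fulvestrant to block that rise. High vehicle values would suggest background stimulation. If fulvestrant falls below vehicle, I will check viability and consider residual estrogen in the matrix.

Spare established gels will get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle. I will read PGR, GREB1, H19 and ESR1 together, and may also sample treatment day seven. PGR normally responds, but I won't abandon cultures just because it and TFF1 stay level.

Support for this design is thin, findings differ among labs, and genistein is my own extension. I will therefore pilot survival and the estradiol response before committing all three donors.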